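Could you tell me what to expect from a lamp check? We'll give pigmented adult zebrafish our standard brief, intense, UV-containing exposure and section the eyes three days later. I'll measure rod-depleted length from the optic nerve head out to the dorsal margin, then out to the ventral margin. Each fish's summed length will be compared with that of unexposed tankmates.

Splitting a measurement at an anatomical marker can mislead when the marker is off centre, since part of one half gets booked to the other. That is likely here. The nerve sits ventrally, so a rod lesion lying mostly in the ventral half will land in your dorsal column. Anyone comparing halves would need to divide at the midpoint of the arc.

You, however, are adding the columns. Whatever one gains the other loses, and the total is the same wherever the division falls.

If the lamp is working, expect a narrow band of partial rod loss, giving a greater depleted length than in the tankmates. Measure from the nerve and compare the sums.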